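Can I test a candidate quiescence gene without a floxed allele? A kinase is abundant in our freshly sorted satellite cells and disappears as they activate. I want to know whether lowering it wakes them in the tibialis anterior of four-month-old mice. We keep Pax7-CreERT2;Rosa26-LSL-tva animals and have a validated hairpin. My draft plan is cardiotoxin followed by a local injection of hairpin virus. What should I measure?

Drop the cardiotoxin, which causes the very activation you want to measure. Although RCAS prefers dividing cells, repeated intravenous dosing can reach enough satellite cells without injury.

Starting three days after tamoxifen, give concentrated mCherry/shRNA RCAS by tail vein on three consecutive days. Harvest three weeks later. Labeled single cells in scrambled controls should be over 95% Pax7+ and under 5% MyoD+. More MyoD and more labeled fibers per labeled single cell indicate lost quiescence.

Success varies between labs, so first check what fraction of your Pax7+ cells turns red.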